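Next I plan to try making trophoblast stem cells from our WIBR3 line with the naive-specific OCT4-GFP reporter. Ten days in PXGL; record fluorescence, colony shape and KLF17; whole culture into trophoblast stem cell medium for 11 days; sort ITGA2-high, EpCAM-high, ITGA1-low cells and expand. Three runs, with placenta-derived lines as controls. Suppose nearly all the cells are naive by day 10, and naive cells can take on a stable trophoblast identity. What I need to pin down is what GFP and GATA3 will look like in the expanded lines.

If I follow a cell from day 10, it starts out naive, with KLF17 present and the OCT4 distal enhancer driving GFP. Once moved into trophoblast medium, it loses the conditions sustaining that state. Over the following days, the pluripotency network shuts down and GATA3 rises.

Could an incompletely reverted or already placenta-like minority supply my lines instead? Sorting and expansion can enrich rare cells, but that minority would have to outcompete a nearly uniform naive population that is itself able to convert. I think that is unlikely, and any trophoblast descendants would show the same two readouts anyway.

Could leftover GFP keep the cells green? With a half-life of roughly a day, plus dilution at every division, little should survive 11 days, and effectively none should survive expansion. Any cells still naive should mostly be excluded by the requirement for high ITGA2 and then disadvantaged by the medium.

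I therefore expect the expanded lines to be GFP-negative, at about the background of the placental controls, with strong nuclear GATA3 in nearly all cells at broadly control-like levels. Losing the day 10 green signal is what successful conversion should look like.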